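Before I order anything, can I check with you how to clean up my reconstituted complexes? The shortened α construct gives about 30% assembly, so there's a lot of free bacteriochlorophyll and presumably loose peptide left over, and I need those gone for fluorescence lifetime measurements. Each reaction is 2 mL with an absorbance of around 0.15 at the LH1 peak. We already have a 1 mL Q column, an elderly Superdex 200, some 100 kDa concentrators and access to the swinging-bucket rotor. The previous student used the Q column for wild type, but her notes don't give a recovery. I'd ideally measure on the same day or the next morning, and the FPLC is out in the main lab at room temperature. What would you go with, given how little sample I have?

I'd use the Q column, run by syringe in the cold room under dim light. It concentrates your sample, whereas the Superdex would dilute it and a warm run could dissociate it. You shouldn't need to order anything.

- Test recovery with one wild-type reaction, then one mutant, comparing peak absorbance times volume before and after. Salt can suppress assembly of weak constructs, though yours may tolerate it once formed. Check a cold aliquot in 0.3 M NaCl first, and use the gradient below without added salt if the LH1 band falls.
- Equilibrate with cold, low-salt buffer at your final reconstitution detergent concentration, including calcium if needed. Load at about 0.5 mL/min and keep the flow-through.
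- For the real run, pool two or three reactions. Wash with 5 to 10 mL, then try steps of 0.1, 0.2, 0.3 and 0.5 M NaCl, collecting 0.3 to 0.5 mL fractions.
- Keep fractions with the highest LH1 absorbance relative to 780 and 280 nm. You only need about 0.05 to 0.1 for lifetimes, so skip the concentrators, which can lose complex and concentrate detergent.

If recovery is below about half, or free pigment elutes with the complex, run a 10 to 30% sucrose gradient in the same low-salt buffer overnight at 4 °C and roughly 150,000 g, and collect the band next morning.

Keep the cuvette cold and take spectra before and after measuring. A component of 2 to 3 ns that strengthens near 790 nm points to free bacteriochlorophyll.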